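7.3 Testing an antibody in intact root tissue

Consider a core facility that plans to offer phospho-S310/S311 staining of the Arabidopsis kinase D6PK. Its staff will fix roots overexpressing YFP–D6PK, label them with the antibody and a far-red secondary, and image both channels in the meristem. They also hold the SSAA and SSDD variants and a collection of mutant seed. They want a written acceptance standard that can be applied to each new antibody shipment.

A standard requiring antibody signal wherever YFP is brightest, and none in the site mutants, would reject good shipments. In these roots, wild-type D6PK at the plasma membrane is not stained, whereas the aspartate mimic SSDD is. Wild type is stained inside the cell after exposure to brefeldin A (BFA). Whether the drug traps an existing phosphorylated pool or phosphorylation develops during exposure remains unsettled.

The essential test is a 30-minute incubation in 10 µM BFA, paired with a mock incubation. Antibody–YFP correlation should increase from moderate to strong as internal staining appears. The d6pk d6pkl1 d6pkl2 mutant receives the same BFA incubation to test for signal unrelated to the target.

A supporting blot compares wild-type GST–D6PK, its λ-phosphatase-treated counterpart, SSAA and SSDD. The antibody should recognize wild type and SSDD, lose much of its signal after phosphatase, and ignore SSAA.

The facility should pass any shipment that binds in a phosphate-dependent manner and gives YFP-matched internal staining after BFA with no gain in the knockout. Dark wild-type membranes and bright SSDD membranes should be recorded as normal.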